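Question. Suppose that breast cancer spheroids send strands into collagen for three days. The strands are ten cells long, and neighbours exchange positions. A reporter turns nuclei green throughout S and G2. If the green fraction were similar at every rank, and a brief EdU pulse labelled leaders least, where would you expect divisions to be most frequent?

Model answer. The green count is a total over two populations. A total can stay level while one component changes sharply, because the other dilutes or offsets it. Likewise, isolating all copies of a protein complex conceals a large change in the few that are bound to a kinase.

Here S cells are scarce at the front while green is level, which implies extra G2 cells there. Reading green as uniform proliferation, or EdU as division, could therefore shortchange the leaders.

Divisions may well peak at the tip. In such strands, cells can replicate DNA among the followers and drift forward during G2. Findings differ between laboratories, however, and a longer G2 in leaders could also give this pattern.

To check, plot G2/S by rank, identifying G2 by cytoplasmic cyclin B1 without phospho-histone H3. Then fix immediately after EdU pulses of 15 to 120 minutes. With drift, newly labelled G2 cells should resemble the S profile, and older ones should sit ahead. Finally, count live divisions per cell-hour at each rank.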